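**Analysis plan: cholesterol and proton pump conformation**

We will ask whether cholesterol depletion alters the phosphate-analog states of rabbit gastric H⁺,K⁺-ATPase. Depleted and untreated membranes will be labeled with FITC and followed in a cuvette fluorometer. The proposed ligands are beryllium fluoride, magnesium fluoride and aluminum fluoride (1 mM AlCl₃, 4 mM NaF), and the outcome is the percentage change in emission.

**Eligible conditions.** Aluminum fluoride will be excluded from the fluorescence analysis in advance. At this concentration it lowers the labeled pump's emission out of all proportion to related ligands, and we suspect that the response is spurious. Scoring it alongside the others would risk reporting a separate state that does not exist. Demonstrating inhibition will not reinstate it, because all three analogs inhibit the labeled enzyme about as well as usual.

**Fluorescence comparison.** Aliquots of each preparation will receive one of these mixtures:

- True E2P, the reference, requires 5 mM MgCl₂ and 5 mM phosphate.
- Beryllium fluoride requires 1 mM BeSO₄, 4 mM NaF and 1 mM MgCl₂.
- Magnesium fluoride requires 5 mM MgCl₂ and 10 mM NaF.

We will calculate 100 × (plateau − baseline)/baseline and compare each analog with E2P from the same preparation. In untreated membranes, we expect the first two conditions to brighten by around 8% and the third to dim similarly.

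**The aluminum state.** The same aluminum mixture is usable in radiolabeled antagonist binding. We will test cholesterol's effect on that state by binding and report it as a property of the antagonist-bound enzyme.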